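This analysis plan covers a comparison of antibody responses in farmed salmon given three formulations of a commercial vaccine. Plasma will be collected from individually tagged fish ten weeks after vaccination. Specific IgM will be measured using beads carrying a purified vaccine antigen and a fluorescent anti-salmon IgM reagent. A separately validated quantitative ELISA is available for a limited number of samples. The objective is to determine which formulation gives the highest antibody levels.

Most analysts would begin by fitting an EC50 for each fish. We will not adopt that endpoint by default, because bead-assay plateaus can differ between samples by orders of magnitude. EC50 is unaffected by the height of a curve, so formulations producing very different signals could appear equivalent. The endpoint will be fixed as follows before groups are unblinded.

1. A pilot set covering low to high responses will be tested in replicate at eight fourfold dilutions beginning at 1/25. All wells will contain beads without antigen.

2. Curves will be superimposed on their original fluorescence scale. This is the principal decision point. EC50 will remain eligible if they approach one plateau and differ chiefly in horizontal position. Widely differing plateaus will require an endpoint that preserves height, and no shared upper asymptote will be imposed.

3. Area under the curve will be calculated by the trapezoidal rule after subtraction of the no-antigen signal, over one log-dilution interval for all fish.

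4. A single-well score will be defined as log(antigen signal / no-antigen signal). Its dilution, provisionally 1/100, must combine near-maximal signal with low replicate variation and avoid prozone suppression. Readings will not be excluded for lying on a fish's own plateau.

5. Every plate will carry a titration of pooled positive plasma to monitor drift and support calibration to any available standard.

6. Each candidate endpoint will be compared with the ELISA by Spearman correlation. Scatterplots will be examined for compression at the high end, and samples converging on a bead or detector limit will be diluted further. This validation is required because the approach rests on narrow evidence that may not extend to fish IgM.

7. The best-agreeing eligible endpoint will be adopted, with the single-well score preferred over area if they perform equally well.

Formulations will then be compared on that endpoint, accounting for tank. Differences will be reported as semiquantitative, since agreement in rank does not demonstrate that fluorescence is proportional to IgM concentration.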